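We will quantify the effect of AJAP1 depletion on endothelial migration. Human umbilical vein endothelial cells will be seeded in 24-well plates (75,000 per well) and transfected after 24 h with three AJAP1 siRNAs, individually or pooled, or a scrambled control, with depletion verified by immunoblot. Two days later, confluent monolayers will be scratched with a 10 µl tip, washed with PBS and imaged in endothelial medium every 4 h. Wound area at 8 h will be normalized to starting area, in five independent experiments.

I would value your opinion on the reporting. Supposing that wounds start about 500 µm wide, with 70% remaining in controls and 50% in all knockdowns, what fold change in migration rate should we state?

The rate comes from the area the cells have covered, so the comparison is between 30% closure in controls and 50% in knockdowns. From a 500 µm wound, that is 150 versus 250 µm in 8 h, or about 9 versus 16 µm/h for each edge. Both are plausible speeds for these cells.

Consider what a cell at the edge goes through. It loses its neighbours, gets a brief PBS wash, returns to warm medium, and then has to polarize and crawl. It may also cool briefly during imaging. This produces some lag, but both groups get the same handling. For lag alone to explain your result, controls would have to stall roughly three hours longer than knockdowns, which is unlikely and would show in your 4 h images. Neither wound has closed by 8 h, so there is no ceiling effect. The cells are also only about 56 h past transfection, when siRNA depletion normally still holds, and your immunoblot checks it.

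Could division be filling the gap? These cells come from a contact-inhibited monolayer, and those released by the scratch generally need well over 8 h to re-enter the cycle and divide. Even freely cycling HUVECs take roughly a day to double. A difference in proliferation is therefore very unlikely to supply an extra 100 µm of closure in this window. Agreement among three separate siRNAs also makes an off-target explanation unlikely.

I would state that AJAP1 depletion increased the migration rate about 1.7-fold (50/30), measured as mean wound closure over 8 h. With similar starting widths, your normalization supports that directly. Give the closure percentages or edge speeds alongside it, with the confidence interval from your five experiments. Avoid quoting 70/50, or 1.4-fold, which compares the remaining gaps and is not a ratio of rates.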